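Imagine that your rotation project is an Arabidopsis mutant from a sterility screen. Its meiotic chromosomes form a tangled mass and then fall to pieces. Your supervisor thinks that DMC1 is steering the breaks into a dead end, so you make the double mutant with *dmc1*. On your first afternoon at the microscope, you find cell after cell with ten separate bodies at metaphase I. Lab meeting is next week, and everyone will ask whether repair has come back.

Go and find cells at anaphase II to early telophase II, because those decide the answer. You want around fifty per genotype, from several plants, covering wild type, both singles and the double. Leave metaphase II in its own category, since sisters are still attached.

Why wait so late? A chromatid can be broken and still look perfectly whole until it leaves its sister. We think cohesion acts as a splint, although that has not been tested directly, and unresolved links might also snap during separation. You can see how much this matters in your line by scoring both divisions.

For every plant and stage, divide the cells with fragments by the cells examined. Count the pieces too, or you may miss partial repair. Then count seeds per silique, remembering that full rescue only approaches the poor fertility of *dmc1*.

If late fragmentation stays near *dmc1*, and you can show that breaks form, announce repair. If almost every late cell is damaged, announce a milder phenotype with repair still defective.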